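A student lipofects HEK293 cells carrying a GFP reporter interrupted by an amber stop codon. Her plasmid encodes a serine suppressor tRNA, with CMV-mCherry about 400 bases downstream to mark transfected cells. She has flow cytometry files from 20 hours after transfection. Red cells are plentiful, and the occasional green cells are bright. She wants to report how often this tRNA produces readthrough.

**Does the green percentage reflect the tRNA's ability?**

It may greatly understate it. A strong Pol II cassette sharing a plasmid with a Pol III tRNA gene can reduce readthrough-positive cells severalfold, even below 2%.

**Aren't plentiful red cells and bright green cells reassuring?**

No. Both can look normal despite that loss.

**What should she do?**

She should compare tRNA-only, combined and separate-marker transfections at equal copy numbers, balancing mass with promoterless DNA, and score green cells among all live cells. Flipping CMV-mCherry is unlikely to help, because tandem and convergent layouts both suffer.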